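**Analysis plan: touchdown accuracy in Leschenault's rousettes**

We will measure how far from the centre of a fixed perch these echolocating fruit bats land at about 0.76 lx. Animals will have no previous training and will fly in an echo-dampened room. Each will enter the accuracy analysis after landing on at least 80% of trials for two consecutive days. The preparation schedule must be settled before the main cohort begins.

Training solely at the test level could leave us without eligible animals. In the related Egyptian fruit bat, beginners at 0.76 lx miss this criterion despite roughly 100 trials, while those taught and further practised at 28 lx quickly regain it after dimming. Our species may or may not behave alike, so a pilot will determine the schedule.

A few naive bats will start at each level, with daily success tracked for up to about 100 trials each. Those passing at 28 lx will receive around 90 further lit trials, then retrain at 0.76 lx with the perch unmoved. Any that stall after transfer will get more lit practice or gradual dimming, although these may not rescue them.

The deciding outcome is qualification at 0.76 lx. If both groups fail from the start, we will review the perch and reward. If dim starters do just as well, we will omit lit training. If only lit starters qualify, the entire main cohort will begin at 28 lx.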